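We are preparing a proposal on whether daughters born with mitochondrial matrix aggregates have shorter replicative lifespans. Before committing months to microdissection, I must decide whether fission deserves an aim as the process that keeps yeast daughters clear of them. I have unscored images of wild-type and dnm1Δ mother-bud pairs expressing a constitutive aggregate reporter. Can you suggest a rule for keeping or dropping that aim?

Most people would score those images and drop the aim unless dnm1Δ buds inherited more aggregates. That rule could discard a real mechanism. The deletion produces mitochondrial nets, which concentrate aggregates and can make mothers retain them better than wild type does.

Base the decision on dnm1Δ fzo1Δ, whose mitochondria stay tubular without fission. Make it from your existing mutant and confirm its shape by time-lapse imaging. Make dnm1Δ mgm1Δ alongside it to probe leftover clustering, since its matrix is believed to be discontinuous.

Switch to an inducible reporter, because constant expression leaves just one or two bodies and hides their gathering. Induce for an hour and a half, watch for at least as long again, and score 150–300 cells of each strain, allowing for starting aggregate number.

Keep the aim if the tubular mutants both cluster aggregates more slowly and deliver them to more buds. Frame it around remodeling, as these strains cannot fuse either. For the lifespan work, compare daughters with and without aggregates within each genotype, since the deletions may themselves affect longevity.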